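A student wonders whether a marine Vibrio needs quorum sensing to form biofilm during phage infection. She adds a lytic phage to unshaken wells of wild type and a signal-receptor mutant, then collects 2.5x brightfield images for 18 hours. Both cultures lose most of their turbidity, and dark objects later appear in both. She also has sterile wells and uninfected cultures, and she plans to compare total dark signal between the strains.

1. A possibly matrix-deficient mutant is undergoing mass lysis. Why does that matter?

It may form large, matrix-independent aggregates absent from wild type. Counting them could conceal its defect.

2. Which control would expose this?

She needs a strain lacking matrix synthesis genes, infected alongside the others. Sterile and uninfected wells may never contain aggregates.

3. How should she then score biofilm?

If that control's aggregates exceed wild-type colonies in area, she should set a cutoff between them and exclude larger objects from every well. If sizes overlap, she should label matrix.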